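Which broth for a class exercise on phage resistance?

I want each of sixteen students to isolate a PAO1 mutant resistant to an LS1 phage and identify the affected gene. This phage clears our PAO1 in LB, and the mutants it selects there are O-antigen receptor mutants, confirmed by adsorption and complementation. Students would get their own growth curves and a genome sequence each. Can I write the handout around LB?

Yes, use LB. The medium becomes a concern when a phage multiplies but kills too little to select anything. That happens with some LUZ24-like phages on PAO1, which need a change such as acetate minimal medium to clear the culture and select mutants lacking Psl. Results on that differ between labs, so anyone in that position should compare both media against phage-free controls.

Your description already settles the matter. The phage clears your parent in LB and gives confirmed receptor mutants there, which is everything a selection medium has to do. Switching could even hurt, since some O-antigen-targeting phages kill less well in minimal medium.

Give each student a separate culture so that their mutants are independent, and include an uninfected well so that they can recognise clearing. Have them streak a survivor three times, confirm its resistance and compare its sequence with the parent's. They should still treat a new mutation as a candidate until adsorption and complementation support it, because resistance has other routes.

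Go ahead and write the handout with LB throughout.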